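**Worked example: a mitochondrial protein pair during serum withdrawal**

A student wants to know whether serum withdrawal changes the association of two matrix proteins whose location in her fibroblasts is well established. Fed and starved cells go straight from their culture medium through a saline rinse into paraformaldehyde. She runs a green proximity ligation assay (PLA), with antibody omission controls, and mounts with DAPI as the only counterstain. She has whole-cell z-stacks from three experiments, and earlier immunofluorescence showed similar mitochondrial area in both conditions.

PLA counts can fall when living cells are loaded with MitoTracker Red CM-H2XRos before fixation. Where that dye is wanted for localization, it therefore goes on parallel coverslips that stay out of the counts.

These fibroblasts received only DAPI, after fixation, so that source of loss is absent and the existing images can be counted as usual. The student should make maximum projections, set one threshold using the negative controls, and divide total spots by nuclei. She can then compare fed and starved cells across the three experiments, with no further coverslips or correction.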